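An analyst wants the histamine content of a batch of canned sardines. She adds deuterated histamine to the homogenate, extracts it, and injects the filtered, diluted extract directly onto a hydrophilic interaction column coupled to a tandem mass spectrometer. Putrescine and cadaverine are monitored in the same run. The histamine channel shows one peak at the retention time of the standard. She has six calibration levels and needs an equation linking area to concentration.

Suppose an amine at concentration C reaches the detector as several separable forms. If form i takes a fraction fᵢ and has response factor kᵢ, its area is Aᵢ = kᵢfᵢC. One peak therefore tracks C only while its fraction stays constant. When the response factors are similar, the total is approximately kC, because the fractions add to one.

This matters after labelling with 1-pyrenesulfonyl chloride, which can turn histamine into three widely spaced, doubly labelled products, one eluting just after cadaverine. In that case, one locates them with histamine alone and adds their areas.

Here, however, the extract is injected without a labelling reaction, so those products never form. The tautomers of free histamine interconvert far too quickly to separate on the column. Thus f = 1, and the single peak represents the analyte.

Dividing its area by that of the deuterated standard gives a ratio R. With the same amount of internal standard throughout, fit R = a + bC to the calibrants. The analyst should calculate C = (R − a)/b as usual, then account for dilution and sample mass.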